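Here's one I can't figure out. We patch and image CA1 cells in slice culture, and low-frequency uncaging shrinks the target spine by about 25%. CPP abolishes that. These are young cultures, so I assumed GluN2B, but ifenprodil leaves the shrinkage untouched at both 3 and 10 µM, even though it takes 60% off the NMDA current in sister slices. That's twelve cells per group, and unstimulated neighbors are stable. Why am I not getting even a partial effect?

My best bet is that your shrinkage is non-ionotropic, needing glutamate binding, probably to GluN2B, but no ion flux. CPP competes at the glutamate site, whereas ifenprodil, like Ro 25-6981, reduces channel opening while leaving glutamate bound, so it could cut the current without touching the signal.

Repeat the uncaging in 100 µM 7-chlorokynurenate or 10 µM L-689,560, with interleaved vehicle controls, and confirm that the NMDA current is gone. Persistent shrinkage would support this, especially if it also survives MK-801.

If shrinkage disappears, the remaining 40% of current, probably through GluN2A-containing receptors including triheteromers, may be enough to saturate the effect. A weaker induction should then reveal some ifenprodil sensitivity.

Neither result excludes GluN2B. To test it, block its glutamate site with 2 µM conantokin-G, applied 40 minutes before recording and throughout. The peptide's selectivity is uncertain, and uncaging in cultures may differ from bath NMDA in acute slices, so confirm with sparse knockdown or Cre in floxed GluN2B slices.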